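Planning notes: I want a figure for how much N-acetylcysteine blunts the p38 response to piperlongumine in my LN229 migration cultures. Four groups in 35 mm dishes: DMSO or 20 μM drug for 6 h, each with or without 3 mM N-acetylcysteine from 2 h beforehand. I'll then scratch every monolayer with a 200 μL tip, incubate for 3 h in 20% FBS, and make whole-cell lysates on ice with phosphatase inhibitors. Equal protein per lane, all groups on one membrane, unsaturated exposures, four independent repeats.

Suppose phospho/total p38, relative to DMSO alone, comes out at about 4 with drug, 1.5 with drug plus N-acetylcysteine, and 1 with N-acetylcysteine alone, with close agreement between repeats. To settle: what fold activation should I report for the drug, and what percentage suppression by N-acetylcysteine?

Report about 4-fold activation of p38 by piperlongumine, and about 83% suppression of the drug-induced increase by N-acetylcysteine.

The drug raises phospho/total p38 from 1 to 4, an increase of 3 units. With N-acetylcysteine present, it rises from 1 to 1.5, an increase of 0.5. Suppression is therefore (3 − 0.5)/3, or 83%. The total signal falls by about 63%, from 4 to 1.5, but that figure includes basal phosphorylation, so 83% is the one that describes the response to the drug. N-acetylcysteine alone sits at 1, so it is not just lowering the baseline.

Scratching can itself activate p38, which raises the question of whether injury is contributing to these numbers. That response is mostly early and concentrated near the wound, however, and these lysates are taken 3 h later from a whole 35 mm dish, where edge cells are a small minority. Every group also gets the same scratch and serum, so any remaining signal is already in the DMSO reference. It cannot account for a fourfold difference between equally wounded dishes, and scratched cultures are the very condition I want to describe.

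I will calculate both values within each repeat and give the mean and spread of the four. The legend can read: "In scratched LN229 monolayers, 20 μM piperlongumine increased phospho/total p38 about 4-fold over DMSO, and 3 mM N-acetylcysteine suppressed this increase by about 83%."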